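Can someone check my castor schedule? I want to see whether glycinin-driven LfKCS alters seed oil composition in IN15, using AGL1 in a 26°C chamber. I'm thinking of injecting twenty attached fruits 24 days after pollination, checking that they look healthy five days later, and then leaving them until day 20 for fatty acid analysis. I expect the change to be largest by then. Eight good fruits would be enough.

**Best answer**

Change the injection age first. Seeds injected at 20–30 days nearly all abort within 20 days, so you would have next to nothing to analyze. Your health check won't protect you, because even among the youngest seeds about half are still alive on day five.

Go in at about 40 days after pollination, while there is still plenty of oil synthesis to influence. You will lose half or a bit more anyway. Divide your target by the survival and expression fractions: assuming 0.4 and 0.6, eight good fruits means about 34 injected. Earlier harvests need their own fruits, though fewer are lost by day five.

And don't count on the effect growing. With your construct, a trace fatty acid can jump severalfold by day five and show no increase by day 20. Sampling only late could convince you that a working gene does nothing, while sampling only early would not show that the change lasts.

Inject an empty-vector set on the same day, pick both sets 5, 10 and 20 days later, confirm expression, and compare fatty acids and abortion at each date.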